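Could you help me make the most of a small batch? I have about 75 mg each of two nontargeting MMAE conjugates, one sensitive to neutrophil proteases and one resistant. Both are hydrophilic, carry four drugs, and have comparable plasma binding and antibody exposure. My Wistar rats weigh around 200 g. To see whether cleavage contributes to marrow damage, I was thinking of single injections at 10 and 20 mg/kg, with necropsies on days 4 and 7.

Spend the material on repeated dosing at one level. Your proposed necropsies fall when injury seems mostly tied to hydrophobicity, and doubling the dose may simply add nonspecific damage. The contribution of cleavage appears to take weeks of treatment to emerge.

1. Set up three groups of five rats, for vehicle and the two conjugates.
2. Inject 10 mg/kg intravenously on days 1, 8, 15 and 22. You will need 40 mg of each conjugate at current weights, leaving room for growth and losses.
3. Measure reticulocytes and neutrophils on days 8 and 22, before injecting, and on day 29. Unremarkable early counts are no reason to stop or escalate.
4. Hold one necropsy, on day 29, and have myeloid and erythroid cellularity graded in femur and sternum.

Your main result is the late difference between conjugates. Counts that start together and then drop with the sensitive linker, alongside emptier marrow, would support your hypothesis. Little evidence underlies this schedule and nobody knows whether fewer doses suffice, so keep all four and inspect your own time course.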